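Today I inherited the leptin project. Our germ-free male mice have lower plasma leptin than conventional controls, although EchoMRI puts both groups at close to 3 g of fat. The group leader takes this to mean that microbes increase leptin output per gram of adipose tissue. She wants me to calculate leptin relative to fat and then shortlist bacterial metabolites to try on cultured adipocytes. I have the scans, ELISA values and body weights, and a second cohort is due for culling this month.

The whole metabolite search assumes that the groups are equally fat, and these scans can't establish that. A germ-free caecum weighs around 3 g, about as much as all the animal's fat, and EchoMRI appears to count an unpredictable portion as fat. Anywhere from a little to about half of a reading could be spurious. Our germ-free mice might have less leptin simply because they have less adipose tissue.

Can I rescue the numbers? Using caecum-free body weight leaves the same faulty fat value under my leptin ratio. A fixed discount won't work when the error varies between mice. Rescanning without the caecum brings its own distortion, as conventional readings can rise. I need dissected depots from the second cohort.

1. I'll scan the animals alive for lean mass and collect plasma under matched conditions.
2. At the cull, I'll record body weight, then remove and weigh each full caecum out of the dissector's sight.
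3. The dissector will get coded carcasses and weigh interscapular brown, inguinal white and visceral white fat, always cutting at the same landmarks.
4. I'll model each depot as grams = intercept + group effect + slope × live lean mass. Total weight would make the germ-free mice seem bigger than they are.
5. I'll plot scanner fat against the depot sum, looking for an upward shift or extra scatter in germ-free mice. This matters because the evidence for the artefact is limited and lacks a chemical carcass reference.
6. Then I'll fit leptin = intercept + group effect + slope × summed white depot mass, remembering that depots only index total fat.

If leptin remains lower at the same depot mass, the metabolite shortlist is worth pursuing. If smaller depots account for the gap, our question becomes why these mice store less fat. I'll ask her to hold the reagent order until we know.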